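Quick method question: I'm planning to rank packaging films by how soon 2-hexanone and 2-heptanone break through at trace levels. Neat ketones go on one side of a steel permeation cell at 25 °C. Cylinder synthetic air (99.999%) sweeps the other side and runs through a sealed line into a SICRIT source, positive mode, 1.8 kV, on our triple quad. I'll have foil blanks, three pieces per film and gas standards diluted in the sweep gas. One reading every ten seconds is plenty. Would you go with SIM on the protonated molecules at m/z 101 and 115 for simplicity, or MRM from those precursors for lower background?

A reading every ten seconds leaves ample dwell time for either mode. The foil blanks will reveal leaks and system background, and three pieces per film should expose an occasional pinhole. MRM would usually win at trace levels, since films can release compounds at the same nominal masses and you have no chromatography to separate them. Both options, though, assume that the source mainly makes protonated ketones.

Your gas path puts that in doubt. Protonation in a dielectric barrier discharge proceeds largely through hydronium ions and their water clusters. Cylinder air of that purity contains very little water, and the sealed line excludes the room humidity that normally supplies it. In dry air, NO+, O2+ and reactive oxygen species can compete, giving adducts, fragments and oxidation products. Residual water may still support protonation, but m/z 101 and 115 could be weak, with signal appearing instead at, for example, 130 and 144 as NO+ adducts. Oxidation of hexanone with a net gain of 14 mass units could even put signal in the heptanone channel. MRM cannot recover a precursor that is barely formed.

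Standards diluted in the sweep gas match those conditions, so they would expose poor sensitivity without curing it. Moisture released by a film could also change the response during a run. Because breakthrough time depends on when the signal crosses a detection threshold, either effect could distort the ranking.

Before fixing the method, take full scans of each ketone standard separately through the actual line, dry and with a steady humidified flow added downstream of the cell, which keeps the films dry. If the protonated molecules dominate in dry gas and change little with water, keep your plumbing and use MRM from 101 and 115. If humidity restores them, as I expect, keep it for all samples, blanks and standards, then use MRM. If other ions dominate in both conditions, build the transitions from those that distinguish the two ketones.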